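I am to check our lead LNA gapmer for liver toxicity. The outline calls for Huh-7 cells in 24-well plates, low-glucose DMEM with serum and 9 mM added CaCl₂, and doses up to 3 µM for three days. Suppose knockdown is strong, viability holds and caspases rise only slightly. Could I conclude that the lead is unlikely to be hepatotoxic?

I would be drawing a broad negative from cells with a fallback available. Lost capacity is hard to see until demand exceeds what remains. Cells depleted of the export protein SEC23A ship modest amounts of cargo almost normally, probably thanks to a sister protein, and falter mainly under heavy loads.

My fallback is glycolysis. Even this medium holds about 5.5 mM glucose, probably enough to carry hepatoma cells through mitochondrial injury. Knockdown would prove only that the oligo got in, and that slight caspase rise might be real toxicity, understated.

So I couldn't clear the lead. A gapmer that damages mouse liver can give just this muted response in glucose and kill clearly in galactose. I'll add plates in glucose-free DMEM with 10 mM galactose, 10% FBS and the same calcium, reading them between days two and five against oligo-free wells in that medium. I'll report a negative only if those wells are healthy and known toxic and tolerated gapmers separate.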